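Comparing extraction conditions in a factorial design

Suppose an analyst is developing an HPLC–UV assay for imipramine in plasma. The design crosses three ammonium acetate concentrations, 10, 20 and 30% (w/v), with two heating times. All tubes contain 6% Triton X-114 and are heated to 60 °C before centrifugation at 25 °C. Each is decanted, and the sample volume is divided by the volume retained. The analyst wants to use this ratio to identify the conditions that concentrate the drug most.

A quick ranking of these ratios could unfairly penalize the saltier conditions. At 10% salt, the surfactant lies on the bottom and decanting isolates it. At 20 or 30%, it can lie between two aqueous layers, of which decanting removes only the upper. The retained volume is then the surfactant volume, Vs, plus the lower aqueous volume, Vlower. Preconcentration is understated by a factor of 1 + Vlower/Vs, or twofold if the volumes happen to be equal. Because this error follows salt concentration, the design reports it as a salt effect. Neither replication nor a different detector removes it.

The remedy is to isolate the same phase in every run. Examine a pilot tube for each condition and identify the viscous layer. Wherever three layers appear, decant the uppermost, guide a microsyringe to the base of the tube, and gently withdraw the lowest. Then measure Vs, calculate Vsample/Vs, and dilute for injection.

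The point between 10 and 20% at which the third layer appears is not established, so any intermediate level needs its own inspection.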